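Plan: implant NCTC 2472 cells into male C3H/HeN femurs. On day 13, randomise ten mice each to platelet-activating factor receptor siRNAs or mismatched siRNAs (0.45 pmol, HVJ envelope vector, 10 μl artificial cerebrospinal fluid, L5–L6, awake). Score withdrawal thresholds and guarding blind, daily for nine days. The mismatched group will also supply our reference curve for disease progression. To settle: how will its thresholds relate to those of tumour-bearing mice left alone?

The mismatched group's thresholds should closely follow those of untreated tumour-bearing mice, already low on day 13 and staying low or falling further over the nine days.

Could the envelope or RNA itself alter sensitivity? Shifting the curve would take sustained spinal inflammation or injury. Here, 0.45 pmol is only roughly 6 ng of duplex, the inactivated envelope cannot replicate, and a brief puncture at L5–L6 avoids both the cord and anaesthesia. Any irritation should be slight and short-lived beside the pain from a tumour eroding the femur. With receptor expression left intact, this group is a reasonable reference for disease progression.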